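How can a gene vanish from a genome that contains it? When the program FALCON-Phase separates two parental copies, it keeps only the stretch of each alternative sequence that aligns to the main assembly. Unmatched ends, probably where the copies differ structurally, are dropped, so the copies look too alike.

The rule for keeping material has selected against part of the variety under study.

**Worked case**

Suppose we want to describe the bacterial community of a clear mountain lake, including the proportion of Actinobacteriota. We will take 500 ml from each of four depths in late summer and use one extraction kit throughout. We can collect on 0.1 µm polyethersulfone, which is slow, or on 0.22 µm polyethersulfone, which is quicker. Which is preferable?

Again, only material meeting a criterion will be analysed, and members that fail it will be undercounted. Pore size replaces alignment as the criterion, and the tiniest bacteria replace the unmatched ends. We should suspect that the quicker filter will understate small Actinobacteriota. Software can be edited to keep every end, whereas a finer membrane only reduces the loss.

The grounds for suspicion come from coastal seawater. There, 0.22 µm filtrate commonly retains about a tenth of the original prokaryotes, 9-15% for polyethersulfone, with the figure depending on material. The cells in it are unusually small and differ in composition, with small Actinobacteriota among the enriched groups. The lake's own figure has to be measured.

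Choose 0.1 µm. At each depth, also put a portion through 0.22 µm, and count whole water and both filtrates with a cytometer set to detect faint cells. Divide each filtrate count by the whole-water count. Switch to the quicker filter only if its passage is negligible at every depth.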